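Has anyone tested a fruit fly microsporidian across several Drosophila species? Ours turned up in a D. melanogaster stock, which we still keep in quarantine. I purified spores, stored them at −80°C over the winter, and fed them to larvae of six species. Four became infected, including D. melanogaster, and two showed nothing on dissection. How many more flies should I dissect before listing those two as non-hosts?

More dissections would only describe that stored batch more precisely. Freezer storage can leave spores able to infect an easy host like your D. melanogaster but unable to infect a marginal one. Keep your four positives. Purify from the quarantined stock and feed both negative species that day, without freezing, alongside equally dosed D. melanogaster and spore-free vials. Only then report "no infection detected" if they stay clear. The evidence is scant and comes from nematodes, so check in flies by comparing one batch fresh and stored on your least susceptible host.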